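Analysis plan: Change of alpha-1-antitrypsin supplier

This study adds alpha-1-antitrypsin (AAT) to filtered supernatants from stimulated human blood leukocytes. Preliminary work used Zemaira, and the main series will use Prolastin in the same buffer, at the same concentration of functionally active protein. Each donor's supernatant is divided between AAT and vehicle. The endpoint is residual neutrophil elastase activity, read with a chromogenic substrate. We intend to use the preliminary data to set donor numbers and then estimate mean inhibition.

**Rationale.** A supplier change can remove an effect when filtrates from AAT-treated mononuclear cells are used to suppress LPS-induced IL-1β. On limited evidence, that activity follows free Cys232, which is abundant in Zemaira after purification with a reductant and scarce in Prolastin. The order reverses for ATP-triggered release, so such experiments need thiol measurements before borrowing an effect size.

Our endpoint is direct elastase inhibition. It depends on AAT's reactive centre loop and does not require free Cys232. The products are already matched for functional inhibitor, so we will use the preliminary estimate in the ordinary way.

**Procedure.**

1. We will take the standard deviation, s, of the preliminary paired differences and choose a target difference, Δ, no larger than their mean.
2. Donor number will be (1.96 + 1.28)² × s²/Δ², giving approximately 90% power at a two-sided 5% level. We will refine this with the t distribution and allow for lost samples.
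3. Each donor's AAT and vehicle aliquots will be incubated for equal times and read in duplicate on one plate, with substrate blanks and an elastase standard.
4. Activity will be the blank-corrected slope over the linear part of the absorbance trace. Duplicates will be averaged so that each donor contributes one pair.
5. Plates whose standards fail the preset acceptance limits will be repeated before treatment labels are revealed.
6. The primary analysis will be a paired t test, reported with the mean difference and its 95% confidence interval. A bootstrap over donors will serve as a sensitivity analysis.
7. Percentage inhibition will be summarized as 100 × (1 − AAT rate/vehicle rate).

Conclusions will concern elastase inhibition in these supernatants and will not extend to cytokine release or clinical benefit.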